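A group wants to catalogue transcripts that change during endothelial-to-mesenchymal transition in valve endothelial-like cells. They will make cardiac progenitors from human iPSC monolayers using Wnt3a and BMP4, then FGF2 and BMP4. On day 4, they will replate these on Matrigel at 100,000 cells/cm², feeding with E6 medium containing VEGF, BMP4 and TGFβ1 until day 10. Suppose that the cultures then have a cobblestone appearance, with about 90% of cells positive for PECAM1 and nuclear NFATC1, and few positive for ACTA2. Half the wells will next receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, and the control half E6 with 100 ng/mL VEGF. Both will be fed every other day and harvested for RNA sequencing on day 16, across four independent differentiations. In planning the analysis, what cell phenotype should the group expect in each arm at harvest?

Six days of high TGFβ1 without VEGF is a strong push toward mesenchyme. FGF2 can oppose TGFβ signaling and restrain ACTA2 expression, but it also supports the growth of mesenchymal cells, so it is more likely to make the treated cells fibroblast-like than to keep them endothelial.

Will VEGF alone hold the controls where they were on day 10? It supports endothelial survival and identity, but even mature endothelial cells are usually kept in much richer medium than E6. These cells are newly derived from iPSCs, and such endothelium readily drifts toward mesenchyme, which is why a TGFβ receptor inhibitor is often included during its expansion. They also resemble valve endocardium, a tissue poised to make this transition, and have just spent six days in BMP4 and TGFβ1, which promote it. Withdrawing those factors does not block the TGFβ that the cells make themselves or that Matrigel can carry.

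The cobblestone appearance and scarce ACTA2 on day 10 offer limited reassurance, because cells can begin the transition while still displaying PECAM1. Dense plating and abundant VEGF should slow it. However, the cultures are unsorted, and the roughly 10% of cells lacking PECAM1 have another six days in which to expand.

If the controls drift, transcripts such as SNAI2, TAGLN and COL1A1 will rise in both arms. Their day 16 fold changes will shrink, and some central transition genes may drop out of the catalogue, while direct responses to the different growth factors remain prominent. Four differentiations would simply reproduce that bias.

The group should expect largely mesenchymal, interstitial-like cells in the treated arm and a mixed, partly transitioned control, with endothelial markers persisting alongside increased ACTA2 and other mesenchymal markers. Some drift is likely, though findings vary from lab to lab and its extent is uncertain. They should collect day 10 RNA from each differentiation as the endothelial reference for both arms, and co-stain sister wells for PECAM1 and ACTA2 on day 16 to see how far the controls have moved.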